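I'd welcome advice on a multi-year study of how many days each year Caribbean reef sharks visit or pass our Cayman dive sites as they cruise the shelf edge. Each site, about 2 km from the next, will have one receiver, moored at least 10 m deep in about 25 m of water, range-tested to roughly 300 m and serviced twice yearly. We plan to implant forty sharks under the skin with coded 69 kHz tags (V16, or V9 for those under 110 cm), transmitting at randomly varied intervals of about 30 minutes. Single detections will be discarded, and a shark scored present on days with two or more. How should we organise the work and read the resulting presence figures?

Let's draw one receiver with a 300 m radius and send a shark past it. The longest crossing is 600 m, and an average one is roughly 470 m. At a rough cruising speed of 0.5 to 1 m/s, we have about 8 to 16 minutes to hear it, or 20 at best. With transmissions about 30 minutes apart, only around a quarter to a half of passes produce even one signal, and very few produce two. We then discard the singles. Neighbouring receivers offer little rescue, because most of the 2 km between them is out of range.

Would that loss cancel when we compare sites or years? It would not, because it depends on behaviour. A shark that lingers for an hour or returns repeatedly gets counted, while one cruising through usually does not. A change in speed could look like a change in attendance. Our range test shows that a signal can be heard, but says nothing about whether one is sent during a pass.

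We also have two tag sizes. V9s are generally quieter and shorter-lived than V16s, so small sharks could appear less resident. Halving the range would halve the crossing time and quarter the listening area, so we need to test each model separately.

As planned, our figures would substantially undercount visiting days and mainly describe lingering or repeated visits. Before implanting, we should order random delays averaging about 60 to 90 seconds, giving roughly five to fifteen transmissions per typical pass and making the two-detection rule reasonable. Collisions should be modest unless many tagged sharks gather together. We should confirm battery life, accept shorter V9 records, and tow both models past receivers at cruising speed. We can then report days detected per day with a working tag and receiver, as minimum presence. If the tags cannot be changed, we should retain plausible singles separately and avoid reading undetected days as absence.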